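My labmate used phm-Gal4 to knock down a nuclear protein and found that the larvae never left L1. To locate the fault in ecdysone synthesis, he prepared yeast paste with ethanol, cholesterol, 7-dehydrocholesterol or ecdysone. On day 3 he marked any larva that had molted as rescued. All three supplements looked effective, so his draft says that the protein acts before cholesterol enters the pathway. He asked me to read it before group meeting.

The draft's conclusion goes beyond the scoring. If this protein sustains several biosynthetic enzymes, what remains of them could still turn extra sterol into enough hormone for most larvae to molt once. His tally treats a tiny, permanently stuck L2 the same as a future adult.

I would rerun the experiment at 25°C, stage and size the larvae on day 5, and keep the cholesterol vials afterward. He should add npc1a RNAi to show what real supply rescue looks like, plus 5β-ketodiol and 5β-ketotriol if he can get them. After subtracting the ethanol L3 percentage from every group, he should express each precursor as a share of the ecdysone response, provided that response is strong.

His claim survives if cholesterol yields essentially normal development. A clear break between consecutive compounds would instead indicate the final limiting reaction, and a ramp toward ecdysone would suggest a common regulator. Without the late intermediates, those alternatives may look identical. A ramp could also reflect dosing, so he should test it by measuring enzyme transcripts in isolated ring glands.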